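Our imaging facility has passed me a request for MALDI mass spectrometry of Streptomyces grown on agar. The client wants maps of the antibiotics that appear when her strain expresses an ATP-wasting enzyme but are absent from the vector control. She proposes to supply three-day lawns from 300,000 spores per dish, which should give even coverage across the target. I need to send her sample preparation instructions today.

Her question depends on the control staying quiet, and my instrument cannot undo what happens in the dish. Packed cultures can turn on antibiotic synthesis, probably from hunger. Compounds induced by her enzyme would then appear in both maps and fall off her list.

I will ask for roughly 10³ viable spores per 9 cm dish, grown at 28 °C on exactly 20 mL of R2YE with no extra phosphate. We can image similarly covered regions at 72 hours. She should also supply 10⁴ and 10⁵ dishes, plus harvests one day earlier and later, because this effect is thinly documented and other groups' results are mixed. We will choose reproducible cultures with weak control signals, then confirm on a second batch.

I will keep the instrument and settings constant, compare intensities as well as presence, and request cellophane dry weights to account for growth. Plug assays cannot settle a negative, since zones may converge by 10⁵ despite different compound levels. For that I will want LC-MS of both mycelium and agar.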